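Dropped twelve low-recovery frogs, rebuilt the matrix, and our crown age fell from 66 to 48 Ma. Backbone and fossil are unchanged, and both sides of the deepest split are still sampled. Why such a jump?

Most likely, filtering and rebuilding changed the relative branch lengths, which can move an age this far on an unchanged backbone. With one fossil, crown age is roughly the calibration age times crown depth divided by calibrated node depth, with depths in substitutions per site. Compare that ratio in your two undated trees, then consider these causes in order.

1. The dropped frogs had artificially long branches. Fragmentary sequences often carry misalignment, assembly errors or contamination, which a clock can read as extra time. Look for long tips in the old undated tree, then clean or exclude those sequences.

2. The rebuild changed the sites. Occupancy filters and trimming retain different loci and columns when taxa are removed, and divergent outgroups may align differently. Compare locus counts, alignment length, missingness and partitions, and hold these constant for the comparison.

3. The calibration moved. Even with the same fossil, removing the earliest branching member of its clade can shift it to a shallower node. That usually makes ages older, but a lost or ignored constraint could make them younger. Check the log and the tips defining every constraint, including the root, and redefine any affected.

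4. The rate model behaved differently. Cross-validation may have selected another smoothing value, or a Bayesian tree prior may be responding to thinner sampling. With one fossil, especially a minimum alone, the timescale can be weakly constrained. Match settings and confirm that independent runs agree.

After checking the calibration, the quickest test is to delete the twelve rows from the original alignment without realigning or trimming, re-estimate branch lengths, and date it with the original settings. An age near 66 Ma implicates the rebuild or changed settings, while one near 48 Ma implicates removing the frogs.

In the latter case, also prune them from the original undated tree, keeping its branch lengths, and redate. If that stays near 66, they were distorting the remaining branches. If it falls, their own branches or the sampling were influencing the clock.

I'd favour 48 Ma if you find demonstrably bad sequences, but tight bootstrap intervals won't show it is stable, since all replicates share the same processing. Redate under two alignments (one codon-aware for coding genes) and three thresholds, say 15%, 50% and 80% of genes per sample, keeping the taxa that define the crown and calibrated nodes. Report the spread across defensible runs as a sensitivity range and look for a second calibration.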